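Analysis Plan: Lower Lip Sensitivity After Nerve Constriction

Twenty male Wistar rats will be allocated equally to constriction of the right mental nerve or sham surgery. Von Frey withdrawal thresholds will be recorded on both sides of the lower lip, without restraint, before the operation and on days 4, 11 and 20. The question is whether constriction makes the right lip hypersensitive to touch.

Measurements will come from rats trained to stand up and feed steadily from the tester's fingers, which presents the lip. Filaments will span 1.6–40 g, because thresholds of roughly 16–32 g are expected and a 15 g limit would censor many.

The primary outcome will be each side's change from baseline, relative to shams. A right–left gap alone will not count as hypersensitivity, since a postoperative rise on the uninjured left also produces one. We will require a fall on the right. Support for this drift is limited, so both trajectories will be reported.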